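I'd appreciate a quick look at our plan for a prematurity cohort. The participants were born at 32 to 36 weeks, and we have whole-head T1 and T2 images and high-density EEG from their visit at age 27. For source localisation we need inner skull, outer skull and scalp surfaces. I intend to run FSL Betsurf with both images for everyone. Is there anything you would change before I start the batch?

Go ahead with both images. Adding T2 can degrade Betsurf's outer scalp surface when the head being scanned is a newborn's, possibly because the scalp shows poorly on that contrast. Your participants were imaged at 27, so these are adult heads, whatever their gestation at birth. You also need skull boundaries, which T2 helps to locate.

Run `bet T1 output -A2 T2`, check the registration, and overlay the three surfaces on each person's images. Confirm that they follow the anatomy and do not cross, then build your source models.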